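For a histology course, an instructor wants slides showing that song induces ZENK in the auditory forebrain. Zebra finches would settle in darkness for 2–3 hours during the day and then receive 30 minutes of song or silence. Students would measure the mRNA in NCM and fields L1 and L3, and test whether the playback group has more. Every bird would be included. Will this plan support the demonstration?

Start with what produces the signal. As a rough description, expression in a region is E = B + H + M, where B is baseline, H is induction by sound, and M is induction by movement itself. Random assignment gives the groups the same expected baseline, so subtraction leaves ΔE = ΔH + ΔM.

The second term causes trouble when two conditions hold together: playback changes how much the birds move, and movement drives ZENK in the tissue measured. Song can make finches hop in the dark, and hopping induces ZENK beside the song nuclei. A search across the whole brain can therefore mistake movement areas for auditory ones.

These students, however, will measure only NCM, L1 and L3, which song versus silence correctly identifies as auditory. The movement areas never enter their data. Any contribution from the sound of a bird's own hops is itself hearing and belongs in H. The expression thus reduces to ΔE = ΔH.

The plan is sound. Keep every bird, average its sections for each region, and compare the two groups as intended.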